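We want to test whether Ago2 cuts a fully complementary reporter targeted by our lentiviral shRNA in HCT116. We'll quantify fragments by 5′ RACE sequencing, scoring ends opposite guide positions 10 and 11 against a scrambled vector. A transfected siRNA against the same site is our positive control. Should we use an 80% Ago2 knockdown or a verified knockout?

Random degradation is the familiar worry with RACE, but your exact end positions and scrambled comparison deal with it.

Disabling one route can mislead if another maintains the readout. Dendritic cells switched to galactose, for example, keep their growth signalling on because respiration makes up for glycolysis. Similarly, expressed shRNAs can retain seed effects after Ago2 loss stops transfected siRNAs, probably through other Argonautes. Reports are divided, so studies of seed effects should check with an expressed control.

The substitute must be able to produce what you measure, however. You are measuring the cut itself, and slicing by ordinary shRNA guides depends on Ago2. Seed repression by its relatives won't generate that precise end.

Choose the knockout, since the Ago2 left after knockdown could keep cutting. Keep your transfected control, and read loss of the fragment as evidence of Ago2 slicing.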